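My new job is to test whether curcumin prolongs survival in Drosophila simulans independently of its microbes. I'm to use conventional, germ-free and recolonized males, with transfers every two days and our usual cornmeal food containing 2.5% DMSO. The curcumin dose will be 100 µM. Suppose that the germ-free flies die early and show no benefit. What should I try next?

More curcumin is tempting, but I'd be assuming that a mixture suited to normal animals also suits ones raised in isolation from normal life. Such rearing often reduces hardiness. I recall that cultured heartworm larvae are paralysed by a fraction of the drug needed for host-grown ones, probably because culture leaves them frail.

My germ-free flies might similarly be succumbing to the vehicle. That would bury any benefit, and I'd wrongly decide that curcumin works through bacteria.

In D. melanogaster, 2.5% DMSO alone can kill germ-free adults though conventional ones tolerate it. The cause is unknown, and my species and diet need their own check. Repeating the run with a solvent-free arm would only diagnose the loss, so I'd drop to 0.25%, and had better do so from the outset. That means 250 µL of dissolved 40 mM stock per 100 mL for all groups. I'll compare vehicle with solvent-free food in each, including the recolonized males, and interpret curcumin only when those survival curves agree.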